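Reporter assays are meant to sort mutants of the cancer protein EWS/FLI by how well they switch genes on. A mutant can look almost dead on an isolated DNA repeat, yet fully active on the natural promoter containing that repeat, possibly because nearby factors assist it.

Size-exclusion chromatography can likewise miss a partnership. Trimers of the synaptic scaffold gephyrin run separately from collybistin in plain buffer, but the two assemble when brain lipids are supplied, probably because gephyrin can then make a necessary contact with itself. In both cases, tidying away the context hides a real ability.

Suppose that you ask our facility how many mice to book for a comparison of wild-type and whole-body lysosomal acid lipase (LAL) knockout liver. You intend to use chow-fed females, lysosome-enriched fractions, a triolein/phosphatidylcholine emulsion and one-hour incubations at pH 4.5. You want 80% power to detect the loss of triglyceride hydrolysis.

Your effect size will come from an equally bare setup, which may understate any protein needing outside help. The emulsion corresponds to the lone repeat or plain buffer, and the omitted helper is negatively charged phospholipid, an established requirement for full LAL activity. Other acid lipases manage without it. With phosphatidylcholine alone, knockouts can therefore reach roughly 100% of wild type, and extra mice won't expose the deficiency.

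Before booking, pilot 300 µM triolein with 45 µM phosphatidylcholine/phosphatidylinositol (3:1 molar) and 17 µM bis(monoacylglycero)phosphate beside your original emulsion, which is better kept for the other lipases. The charged mixture should separate the genotypes more widely. Take its difference Δ and standard deviation SD, and book about 16(SD/Δ)² + 1 mice per group.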